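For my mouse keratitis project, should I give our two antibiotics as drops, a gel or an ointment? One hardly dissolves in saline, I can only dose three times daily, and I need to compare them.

I'd use the same gel for both. It stays on the eye longer than drops, which matters with three daily doses, and it can hold the poorly soluble drug in suspension.

1. Start with sterile, isotonic 1.5 to 2% hypromellose near pH 7, without preservative, which would add its own antibacterial effect.
2. Micronize the insoluble drug and check dose uniformity. Alternatively, try dissolving it with 5 to 10% hydroxypropyl beta cyclodextrin, adding that to every arm and confirming that the MICs hold.
3. Check tolerability in a few uninfected mice with fluorescein staining.
4. Apply 3 to 5 µL with a positive displacement pipette, spacing doses as evenly as possible and starting at a fixed time after infection.
5. Randomize to each drug, gel alone and a positive control such as 0.5% moxifloxacin, if your strain is susceptible. Give all groups the same analgesia and score them blind.
6. Harvest at a fixed interval after the last dose and rinse the eyes before homogenizing, because residual drug can keep killing on the count plates.

Ointment is the fallback if either drug is unstable in water or won't suspend evenly, though it may release the two very differently. Drops make sense only if both dissolve and you can dose more often.

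If the suspended drug loses, measure its corneal levels before calling it the weaker antibiotic.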